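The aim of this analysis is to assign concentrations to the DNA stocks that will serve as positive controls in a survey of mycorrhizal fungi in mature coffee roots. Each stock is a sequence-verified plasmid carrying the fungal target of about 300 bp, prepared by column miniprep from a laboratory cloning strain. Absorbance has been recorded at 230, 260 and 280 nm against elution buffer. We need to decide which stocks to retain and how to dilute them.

We will apply standard absorbance criteria. These can mislead for DNA taken directly from coffee roots, whose phenolics depress ratios and inflate readings without necessarily preventing PCR. Our stocks are plasmid minipreps and contain no root material, so that concern does not arise. Concentration in ng/µL will be calculated as 50 times A260, normalised to a 1 cm path. Stocks with A260/280 of about 1.8 to 2.0 and A260/230 of at least 1.8 will be retained and diluted from that concentration. The rest will be repurified and measured again.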